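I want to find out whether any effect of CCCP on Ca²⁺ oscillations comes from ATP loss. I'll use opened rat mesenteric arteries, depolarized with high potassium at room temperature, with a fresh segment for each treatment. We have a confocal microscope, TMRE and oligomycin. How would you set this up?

Drug carryover is the usual objection, but fresh segments dispose of it. The harder problem is letting a second blocker stand for a single process. Whatever else it changes gets charged to the same account. Honey researchers meet this when catalase, added to remove peroxide, also weakens antibacterial methylglyoxal and makes peroxide look too important.

Oligomycin could flatter ATP in that way. It can raise reactive oxygen species (ROS) that suppress oscillations, so it may match CCCP without sharing its mechanism. Results vary among labs, so find out in your arteries.

Use six groups: vehicle, 1 µM oligomycin for 20 minutes and 1 µM CCCP, each with or without 10 µM of the mitochondrial antioxidant MitoTEMPO. Measure total ROS alongside superoxide, and confirm with TMRE that only CCCP depolarizes mitochondria. Selective relief of oligomycin's inhibition would point to separate mechanisms. If inhibition survives with ROS held down, measure ATP before holding it responsible.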